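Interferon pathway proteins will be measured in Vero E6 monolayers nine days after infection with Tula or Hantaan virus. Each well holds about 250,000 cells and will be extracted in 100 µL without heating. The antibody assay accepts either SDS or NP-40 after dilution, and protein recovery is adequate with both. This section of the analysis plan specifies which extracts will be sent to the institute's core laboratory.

Extraction will use 0.5% NP-40 for 30 minutes. Unheated 1% SDS is excluded because hantavirus-infected cells can remain infectious in it, despite its harshness and its activity against free particles.

Since NP-40 has limited supporting evidence, we will verify it on our heaviest infected monolayers. Lysates will be cleared of detergent, cultured on fresh cells for at least nine days and assessed by immunostained plaque assay. Shipment requires no virus in any treated replicate, growth in both the saline-treated and spiked-lysate controls, and biosafety approval. Cell-free results will not count towards acceptance.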